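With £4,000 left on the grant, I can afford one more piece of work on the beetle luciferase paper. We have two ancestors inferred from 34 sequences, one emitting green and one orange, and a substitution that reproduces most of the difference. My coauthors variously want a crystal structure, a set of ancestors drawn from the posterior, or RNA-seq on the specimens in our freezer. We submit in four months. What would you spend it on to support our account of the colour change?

Spend it on RNA-seq, provided your specimens fill gaps around the two nodes. Your substitution can shift the colour, but did it occur on that branch? With 34 sequences, later independent gains can look like one early change. Posterior draws share that sampling, so they could all agree and still misdate it.

First add every public luciferase, including those in transcriptomes. Then allow about £2,500 for eight to ten light organ libraries, favouring early-branching descendants and close outgroups. Reconstruct both ancestors by month two and check the placement under subsampling and alternative trees. Suspect convergence if early branches lack the residue while separate nested clades carry it. Use the remainder to make the revised ancestors and test the revised candidates in both directions. If placement stays uncertain, call the substitution sufficient for most of the shift, with its timing dependent on sampling.

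If public sequences already settle the placement, or your specimens fill no gaps, buy the posterior draws. Order five per node, plus each ancestor with the runner-up residue wherever its posterior exceeds 0.2, and swap the site in each. Twelve genes should cost roughly £2,000 to £2,500, with data in about two months.

Either way, record full spectra from purified proteins alongside the originals, at fixed temperature and pH, say 25 °C and pH 7.8. Many beetle luciferases shift red with warmth or acidity, so an unstable ancestor can look misleadingly orange. Repeat the key pairs at pH 7, and expect that a few may be dim.

A structure would be the better buy only if the history is secure and your main claim is mechanistic, and even then four months is tight. A predicted model will show where the residue sits.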